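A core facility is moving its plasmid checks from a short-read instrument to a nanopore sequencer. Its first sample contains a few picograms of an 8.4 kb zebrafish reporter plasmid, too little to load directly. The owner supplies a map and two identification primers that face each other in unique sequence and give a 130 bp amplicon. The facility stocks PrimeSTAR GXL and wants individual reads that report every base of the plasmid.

Question 1. Will the supplied primers make anything besides 130 bp?

Yes. Although the short product seems bound to take over, GXL also makes a product spanning the circle plus the overlap, here 8,530 bp. It forms only slightly less efficiently than an outward-primed product. Run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes, extending longer if needed. Purify the upper band from 0.7% agarose for the library.

Question 2. Why would back-to-back outward primers fall short, even with long reads?

They substitute oligo sequence for about 50 template bases before any instrument sees the DNA. The inward pair's long product carries each site twice, as a terminal oligo and as an internal copy.

Question 3. How should the reads be interpreted?

Assemble them, trim the terminal primers, merge the duplicated ends and call both sites from their internal copies. Recovery of variants there is expected from the geometry but untested, so confirm mixed calls with a separate flanking PCR. Set any minor-variant threshold from a clonal control sequenced by nanopore.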